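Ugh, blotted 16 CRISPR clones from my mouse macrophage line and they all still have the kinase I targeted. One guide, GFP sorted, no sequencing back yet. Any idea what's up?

Most likely the guide cuts poorly, though losing the knockouts during cloning would look the same. Sequencing should separate these possibilities:

1. There was little editing. GFP shows delivery, but not cutting, and macrophages can silence Cas9. Mostly wild-type clones and an unedited pool point here. Check the guide against the mouse sequence, then switch to two or three new guides, ideally as electroporated Cas9 RNPs.

2. The cells need the kinase. Suspect this if few clones grew, or edited clones always retain a wild-type or in-frame allele. DepMap gives a useful hint from the human orthologue. Use fresh pools, inducible CRISPRi or a degron instead.

3. The edits leave protein behind. In-frame indels, an extra gene copy, exon skipping or a downstream start can all preserve a similar band. Retarget an exon shared by all isoforms, early in the kinase domain.

4. The antibody sees something else, such as a paralogue. Frameshifts on every allele with an unchanged band make this worth checking, using a second antibody or an siRNA control. You may already have knockouts.

5. The clones are mixed. More alleles than expected suggests this, and recloning fixes it, though it is unlikely to explain all sixteen.

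While you wait, amplify 500 to 700 bp around the cut site from the parent and any leftover sorted pool, and compare the Sanger traces with ICE or TIDE. Analyse the clone traces the same way, since automatic base calls can hide a second allele. Keep the clones until then, especially any with weaker bands, as heterozygotes are handy for retargeting.

Next time, measure editing in the pool at about day three and again at day ten to fourteen. If frameshifts are around 70% or better and hold steady, and the protein drops, two dozen clones should be plenty. If they fade, skip cloning and run your experiment about five to seven days after editing.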